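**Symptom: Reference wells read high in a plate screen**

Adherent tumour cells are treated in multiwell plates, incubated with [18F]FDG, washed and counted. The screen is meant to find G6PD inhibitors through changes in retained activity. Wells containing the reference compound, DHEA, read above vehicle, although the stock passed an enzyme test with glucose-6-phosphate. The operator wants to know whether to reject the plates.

**Likely cause:** The signal may be real. DHEA and G6PDi-1 can increase uptake and oxidised FDG products (FD-PGL/PG1), whatever a glucose-6-phosphate test suggests.

**Remedy:** Keep the data. Retest the compound against vehicle in lysates using FDG-6-phosphate. Then deplete G6PD and hexose-6-phosphate dehydrogenase in separate wells, verify by blotting, and resolve labelled extracts by radio-HPLC, since total counts identify no enzyme. Assign the product to whichever depletion lowers it. Provisionally expect that to be G6PD, with little effect from the other. Reports conflict, so confirm this in your screening line before defining hits.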